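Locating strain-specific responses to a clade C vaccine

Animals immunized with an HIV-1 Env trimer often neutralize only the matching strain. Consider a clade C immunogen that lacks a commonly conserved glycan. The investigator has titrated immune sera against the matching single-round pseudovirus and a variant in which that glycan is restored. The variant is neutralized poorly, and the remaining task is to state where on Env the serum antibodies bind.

A glycan knock-in can affect antibodies beyond the gap it fills. In strain BG505, restoring glycan 289 through P291S blocks both 241/289 hole antibodies and those recognizing nearby C3/V4. Even total escape thus leaves the epitope open. Few samples underlie this warning, and its frequency elsewhere is unknown.

The remedy is to probe the adjoining surfaces in the same experiment. Locate them on a trimer structure, test each mutant separately with reference antibodies as controls, and compute 100 × mutant ID50 / parent ID50. Values below 50% count as losses.

BG505 illustrates how the results combine. Its panel pairs individual 241, 289 and 465 knock-ins with C3/V4 mutants. Sensitivity at 241 without C3/V4 losses indicates the hole, subject to a footprint excluding the fusion peptide. Sensitivity at 357–360 or 396 indicates only the C3 region. Within that group, a requirement for glycans 339/392 with tolerance of 241 supports C3/V4, whereas sensitivity to only the 465 knock-in tentatively supports C3/465.

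These positions do not transfer to the clade C strain, whose panel must be chosen from its own surface.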